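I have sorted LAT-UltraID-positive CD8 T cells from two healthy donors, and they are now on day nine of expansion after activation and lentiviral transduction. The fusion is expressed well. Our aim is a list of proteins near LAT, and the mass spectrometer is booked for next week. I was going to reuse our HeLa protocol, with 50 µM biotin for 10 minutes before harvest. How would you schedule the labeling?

Expanded primary human T cells can show no detectable UltraID labeling after a pulse that works in HeLa cells. Start instead with 500 µM biotin, from an aqueous stock, for 16 hours at 37°C, or about 2 hours if you need time resolution. Keep their normal biotin-containing medium throughout, since deprivation can stress them, and wash well before lysis. These amounts rest on limited evidence, so first blot a small sample beside no-added-biotin and GFP-UltraID controls, and confirm that the cells remain healthy.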